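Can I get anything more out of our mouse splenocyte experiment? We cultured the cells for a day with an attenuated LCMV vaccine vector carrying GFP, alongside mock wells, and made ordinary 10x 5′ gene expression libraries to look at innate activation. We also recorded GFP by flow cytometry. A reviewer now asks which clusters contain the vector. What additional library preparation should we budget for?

Arenavirus RNA gets captured by the standard 5′ oligo-dT primer even though it isn't polyadenylated, so new libraries with custom primers would be premature. In cultured human PBMCs, expect detection in about a third of monocytes after a day.

Annotate the vector's NP, GP, L, Z and GFP coding sequences as extra genes in your mouse reference, realign all samples, and calculate each cluster's share of cells with any vector count. Assess background using mocks and empty droplets. Performance in mouse cells is less certain, so pilot one pair against your GFP measurements.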